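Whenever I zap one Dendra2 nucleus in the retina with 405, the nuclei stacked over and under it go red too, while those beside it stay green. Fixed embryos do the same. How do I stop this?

The 405 beam converts Dendra2 in a cone above and below the focus, and tightly stacked retinal nuclei sit right in that path. Seeing it in fixed embryos rules out movement or division. Closing the pinhole won't help, since it only filters the returning light.

The best optical fix is primed conversion, where blue light briefly primes Dendra2 and red light converts it, mainly at their shared focus. An ordinary confocal can do this without beam-separating optics:

- Tighten the focus. Use about NA 1.3, such as a 60x silicone objective, and set its correction collar. Lower NA loses much of the benefit.

- Shorten the light path. Mount the eye against the coverslip and choose nuclei around 20 µm deep, at most about 50. If these are zebrafish, a pigment mutant or 0.003% PTU from about 24 hours helps, although PTU can affect eye development.

- Set 473 nm to 2 to 4 µW and 635 nm to 1 to 2 mW, measured at the sample.

- Scan a 1 to 2 µm ROI in the middle of the nucleus with both on simultaneously, at about 2 µs per pixel, for several seconds to a minute. If it's faint, scan longer, since more blue bleaches Dendra2. The converted protein will generally spread through the nucleus by itself in live cells.

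The converted zone is roughly one nucleus tall, so packed neighbours may still catch some. Judge each attempt from an immediate z-stack viewed from the side, without saturating the detector, and check that the cells stay healthy.

If you must use 405, keep the same mounting, use NA 1.1 or higher and cut the dose. Once the target saturates, further light only brightens its neighbours. Try a half, a quarter and a tenth on fresh nuclei, and keep the lowest that gives a trackable mark. A target several times brighter than its neighbours may do for short tracking, but faintly marked neighbours can confuse lineage tracing as divisions dilute the red. Ordinary two-photon conversion of Dendra2 is inefficient.

For deeper nuclei, make the expression sparse by injecting DNA at a low dose or transplanting a few Dendra2 cells into unlabelled hosts. Then choose a green nucleus with none above or below it, leaving nothing else in the beam to convert.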